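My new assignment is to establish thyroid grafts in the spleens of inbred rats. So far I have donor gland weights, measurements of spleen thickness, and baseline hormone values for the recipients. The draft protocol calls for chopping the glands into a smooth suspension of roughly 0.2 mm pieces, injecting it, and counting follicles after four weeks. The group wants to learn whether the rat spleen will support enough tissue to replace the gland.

The line I distrust is the 0.2 mm. It makes sense for oxygen diffusion, yet in mouse spleen such pieces tend to disappear while those of 0.5–0.7 mm persist. Perfusion resumes there within about two days, so the blade probably does more harm than the wait for blood. In mice I would choose 0.7 mm and a 20G needle, whose slightly smaller bore the soft tissue can pass.

I cannot assume those numbers transfer to rats. Even the mouse evidence is thin and mixed across labs, so I need my own comparison.

First I will establish the largest piece I can deliver without bleeding. Then I will graft 0.2, 0.5, and 0.7 mm pieces, plus that maximum if it is larger. Every recipient must get the same tissue mass, or I will confuse size with dose. Where possible I will keep the needle constant too, since injection can itself injure tissue.

At four weeks I will count follicles every 50–75 µm, noting colloid, epithelium, and necrosis, and adopt the largest safe size that stays healthy.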